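It is tempting to conclude that brain-image smoothing which respects anatomical boundaries scores better because it respects anatomy. But it also averages fewer voxels, and a score that penalises smoothing rewards that alone. Whenever a side quantity affects a score, the fair comparison holds that quantity equal. Users of our microscopes may meet a request like this one.

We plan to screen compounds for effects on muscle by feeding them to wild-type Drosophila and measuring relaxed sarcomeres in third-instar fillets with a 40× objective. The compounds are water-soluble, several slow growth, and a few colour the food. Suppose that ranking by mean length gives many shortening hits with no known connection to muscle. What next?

These treatments change something extra that the measurement can follow. Larval size is the counterpart of the amount of averaging: smaller larvae can have shorter sarcomeres, so growth inhibitors may fill your hit list.

We recommend plotting sarcomere length against fibre length in untreated and treated larvae, since other laboratories' findings are mixed. Retest hits in a single muscle, such as VL3, within a shared window fixed in advance, such as 400–500 µm. Matching can hide a compound that shortens fibres by hypercontraction, so report unmatched results and body mass too. Use a stock free of Tubby, which shortens sarcomeres, and check crawling, because reduced contraction can lengthen them.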